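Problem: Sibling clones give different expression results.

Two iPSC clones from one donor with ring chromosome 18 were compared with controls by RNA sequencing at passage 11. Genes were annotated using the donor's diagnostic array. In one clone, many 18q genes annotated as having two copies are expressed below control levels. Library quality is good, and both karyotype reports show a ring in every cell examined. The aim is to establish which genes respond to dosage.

Pairing the diagnostic array with a karyotype is customary, but neither establishes what the ring now contains. It can lose much of its DNA during iPSC culture and remain a ring.

Remedy: Run a SNP array on each clone, using DNA from the harvest that supplied its RNA. Convert calibrated log2 ratios (L) to copy number with 2 × 2^L, then reannotate, keeping intermediate values continuous. If no matching material survives, treat the annotations as provisional and collect both nucleic acids together afresh. Do not relabel genes from their low expression, because the dosage test would become circular.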